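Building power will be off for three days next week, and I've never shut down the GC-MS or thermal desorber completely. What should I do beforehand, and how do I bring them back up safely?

Do a controlled shutdown the day before, following each manual's sequence.

1. Back up methods and data, save a tune report, and remove and cap sample tubes.
2. Run the MS vent routine and cool all GC and desorber zones with carrier flowing.
3. Once the turbo has stopped and the MS is below 100 °C, switch off, vent, and reclose the valve.
4. Close the gases and unplug everything, including the roughing pump. If using hydrogen, shut it off before the pumps stop.
5. When power is stable, check the pump oil, restore gases and start pumping down, pressing the analyzer door shut. Hydrogen requires the manufacturer's purge procedure first.
6. Purge the column and trap for 20 minutes before heating.
7. Leave overnight, then check air and water, tune, and run a blank and standard.

High water initially is normal, but persistent m/z 28 and 32 near 4:1 indicates a leak.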